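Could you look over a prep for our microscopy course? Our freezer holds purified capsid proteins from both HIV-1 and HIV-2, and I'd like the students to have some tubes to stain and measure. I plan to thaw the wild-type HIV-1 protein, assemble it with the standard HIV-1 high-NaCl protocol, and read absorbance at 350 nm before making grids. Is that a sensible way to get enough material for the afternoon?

Yes, your protocol suits your protein. Salt becomes a concern when an HIV-1 recipe is borrowed for HIV-2. Wild-type capsid protein from the HIV-2 GL-AN isolate assembles little or not at all in about 1 M NaCl, even with inositol hexakisphosphate (IP6), yet starts within minutes in 1 M glutamate with IP6. Labs differ on that result, so anyone using that protein should compare the salts themselves. You are thawing HIV-1 protein, which assembles in NaCl, so you have no reason to change salts.

1. Thaw an aliquot on ice, spin out any precipitate and measure the concentration.
2. Set up the reaction at your protocol's usual salt concentration, pH and temperature, alongside a blank without protein.
3. Follow absorbance at 350 nm, expecting it to rise as the protein assembles.
4. Examine one negatively stained grid before the class, since aggregates also scatter light.
5. Choose a dilution that leaves individual tubes far enough apart to measure.

Then scale the volume to your class size and use the NaCl protocol as written.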